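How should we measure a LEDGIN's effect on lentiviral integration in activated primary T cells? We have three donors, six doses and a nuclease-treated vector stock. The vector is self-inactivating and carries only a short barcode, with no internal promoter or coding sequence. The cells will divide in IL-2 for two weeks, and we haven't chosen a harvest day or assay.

Plasmid carryover is the usual concern, but your nuclease treatment addresses that.

Counting after prolonged growth can mislead when some cells bear a cost that others escape. With HIV reporters, expressing T cells appear to be outgrown while silent proviruses persist, so late counts can flatten or invert a LEDGIN's curve. That calls for Alu-LTR qPCR around days 3 and 7. However, it requires expression that the drug can reduce, and your vector makes no product at any dose.

Use the ordinary late harvest. Let division dilute the unintegrated DNA, and collect cells at two weeks. Measure vector copies by qPCR, normalize to a single-copy gene, and fit each donor's dose-response relative to vehicle.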